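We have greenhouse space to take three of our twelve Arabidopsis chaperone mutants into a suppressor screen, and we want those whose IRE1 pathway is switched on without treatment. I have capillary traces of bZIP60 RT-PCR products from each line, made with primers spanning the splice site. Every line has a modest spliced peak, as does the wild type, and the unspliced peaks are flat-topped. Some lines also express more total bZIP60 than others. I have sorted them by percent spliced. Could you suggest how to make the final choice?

Choose the lines by background-corrected spliced copies, after repeating the assay with genomic DNA controls. The unspliced sequence can give a false spliced-size peak during PCR, probably owing to its double hairpin. A line with more bZIP60 transcript could therefore look active without splicing anything, and your screen would chase an artifact. The flat-topped peaks also inflate your percentages.

Amplify replicated genomic DNA at inputs approximating each line's unspliced template level, with the same reagents, cycles and electrophoresis run. Add a DTT-treated positive control and, ideally, IRE1 double mutant cDNA, which should come out near zero after correction.

Carry a dilution series of synthetic spliced RNA, initially about 1 to 1,000 copies, through the whole procedure. Read each sample's copy number N from the linear range. Then compute N × D / m − B, where D is the cDNA dilution factor, m is the RNA input in micrograms, and B is the matching genomic signal expressed as copies per microgram.

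Advance only lines that exceed their background mean by three standard deviations and also exceed the corrected wild type, even if fewer than three qualify.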